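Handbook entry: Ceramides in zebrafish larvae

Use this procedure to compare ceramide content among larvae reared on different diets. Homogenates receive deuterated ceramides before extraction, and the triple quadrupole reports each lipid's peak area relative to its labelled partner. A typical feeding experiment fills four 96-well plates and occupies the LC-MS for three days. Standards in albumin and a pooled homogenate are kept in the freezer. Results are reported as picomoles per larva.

Using Monday's curve throughout would overstate Wednesday's ceramides by about 20% if the slope rose 20%. Co-eluting deuterated standards do not guarantee a constant slope.

1. Randomise diets across plates, so timing cannot mimic diet.
2. Run a full curve with every plate, because r² cannot reveal drift.
3. Fit each separately as area ratio R = a + bC, weighted 1/C, because pooling preserves the trend.
4. Calculate concentration as (R − a)/b from the acceptable curve nearest in time, which keeps the slope current.
5. Spread six pooled controls through each plate to confirm that no trends or steps remain.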